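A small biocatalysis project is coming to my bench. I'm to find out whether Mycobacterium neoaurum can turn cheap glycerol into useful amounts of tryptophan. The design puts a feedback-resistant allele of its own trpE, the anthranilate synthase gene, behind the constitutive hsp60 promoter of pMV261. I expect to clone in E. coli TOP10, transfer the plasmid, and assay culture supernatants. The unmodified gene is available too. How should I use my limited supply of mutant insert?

I shouldn't commit it all to TOP10. The feedback-resistant mycobacterial alleles Ser67Ala and His170Asn consistently fail to clone in DH5α under hsp60 in pMV262, where wild-type trpE clones. My gene, vector and strain differ, so whether that carries over is an open question. If it does, I could use up my insert and wrongly blame the design.

I'll set up matched wild-type, mutant and vector-only ligations and freeze most of each. Small portions will go into a single batch of TOP10. I'll compare colony numbers, screen for orientation, and sequence both promoter and insert, because a colony could hold an empty or damaged plasmid.

An intact mutant clone lets me continue through E. coli. If even the wild type fails, I'll work on the ligation and competent cells.

That leaves the case where only wild type comes out correct. Direct electroporation of ligations recovers the two pMV262 variants in Mycobacterium bovis BCG, though in my species it would be an experiment. In that event, my first move will be to desalt the frozen mutant ligation and electroporate it into M. neoaurum.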